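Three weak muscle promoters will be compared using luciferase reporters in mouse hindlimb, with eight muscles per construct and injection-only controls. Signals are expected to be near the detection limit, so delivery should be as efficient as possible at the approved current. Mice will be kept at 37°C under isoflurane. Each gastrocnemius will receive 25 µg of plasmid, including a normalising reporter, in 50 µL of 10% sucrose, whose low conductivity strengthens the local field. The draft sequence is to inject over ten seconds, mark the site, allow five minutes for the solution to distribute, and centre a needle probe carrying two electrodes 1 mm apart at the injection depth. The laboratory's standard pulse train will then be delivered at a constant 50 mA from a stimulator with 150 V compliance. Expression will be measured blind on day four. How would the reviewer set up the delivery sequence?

At a fixed current, the local electric field equals the current density divided by the conductivity. Sucrose therefore helps only while it keeps the fluid around the electrodes poor in ions, and I need that to be true when the pulses arrive. The solution is roughly isotonic, so osmotic injury worries me little. The normalising reporter and blind measurement handle variable delivery and observer bias, but neither can recover a signal below detection.

What happens during five minutes in warm, perfused muscle? Small ions diffuse roughly a millimetre in that time. A 50 µL sphere would have a radius of just over two millimetres, but an injection spreads between fibres in much thinner layers, which salts can enter within seconds to tens of seconds. Much of the conductivity advantage will probably be gone. The stimulator would still deliver 50 mA, at a lower voltage and field, so everything would appear normal while the weak promoters risked becoming indistinguishable from the injection-only controls.

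The wait buys little in return. Plasmid is large and diffuses very slowly through muscle, so most of its spread comes from the injection itself. Electrodes 1 mm apart also treat only a small region, and DNA that travels beyond it is of little use.

Pulsing early does raise the load. The stimulator can sustain 50 mA only up to 3 kΩ, and fresh sucrose could exceed that, depending on the exposed electrode area. Still, reaching 150 V across 1 mm would mean a very strong field, so my concern there would be aborted or uneven pulses and local injury. I can check the load directly.

I would position the probe first, inject between its tips over ten seconds, withdraw the injection needle and pulse immediately, keeping the delay to the same few seconds for every muscle. On a pilot muscle I would record voltage and current, lengthening that delay only enough to stay within compliance. I am fairly confident this improves delivery, although I cannot predict by how much.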